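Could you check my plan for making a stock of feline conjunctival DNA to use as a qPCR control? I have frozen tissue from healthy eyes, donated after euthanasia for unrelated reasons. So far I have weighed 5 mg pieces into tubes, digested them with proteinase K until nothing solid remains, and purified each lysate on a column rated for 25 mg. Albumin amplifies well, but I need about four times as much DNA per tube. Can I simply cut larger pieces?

The usual approach is to remove more tissue to get more DNA, and its flaw is that material removed does not always reach the extraction. That matters when sampling the surface of an eye, where a device must touch the mucosa, detach cells, hold them and then let them go. There, a soft flocked swab can deliver several times more DNA than a stiff cervical brush.

Your tissue, however, is weighed into the tube and digested completely. No collecting device stands between the sample and the lysate, so go ahead and scale up.

1. Cut 20 mg pieces, which are within the column's rating, and mince them.
2. Digest them until they have dissolved, allowing extra time if needed.
3. Purify as before and elute in the same volume.
4. Run albumin qPCR in duplicate beside an earlier extract. Four times the DNA should lower Ct by about two cycles.
5. Check that a tenfold dilution adds about 3.3 cycles, since concentrated extracts can inhibit PCR.

Then pool the satisfactory extracts and freeze them in aliquots.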